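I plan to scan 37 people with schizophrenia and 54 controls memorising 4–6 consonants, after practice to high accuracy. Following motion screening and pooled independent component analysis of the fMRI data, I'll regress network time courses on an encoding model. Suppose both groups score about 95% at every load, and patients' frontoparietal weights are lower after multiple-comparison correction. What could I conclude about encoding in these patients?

These patients engage the frontoparietal network less strongly during encoding, in the sense that its activity is less tied to the encoding model, while still memorising the letters successfully. Poorer performance could lower the weights if patients were often guessing or disengaging, but both groups score about 95% at every load. Errors affect only about one trial in twenty in each group, too few and too evenly shared to explain the difference. Pooled component analysis means that the same network is being compared, and the effect survives motion screening and correction. The result therefore supports altered encoding-related recruitment despite preserved accuracy at loads of four to six consonants.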